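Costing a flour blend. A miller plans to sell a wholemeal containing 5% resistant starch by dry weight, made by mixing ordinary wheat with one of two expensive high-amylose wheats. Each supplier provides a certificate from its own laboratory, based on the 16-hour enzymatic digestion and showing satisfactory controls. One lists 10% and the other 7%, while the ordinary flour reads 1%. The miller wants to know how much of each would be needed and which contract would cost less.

Assuming that contributions add, the required fraction of high-amylose flour is f = (T − N)/(H − N), where T is the target, N the ordinary flour's value and H the high-amylose value. The certificates imply fractions of 44% and 67%.

However, H depends partly on the pancreatic α-amylase lot. Wholemeal readings can differ about twofold between lots of equal labelled activity, although kit controls and purified starch scarcely change. Halving the first certificate's value would leave no room for ordinary flour at all. Flours also shift unequally, so a supplier's advantage under one lot may nearly vanish under another.

Before signing, obtain three independent samples of each wheat and mill them identically. Have one laboratory assay them together with two recorded lots over several runs, keeping the remaining reagents fixed. For each lot and supplier, calculate f and then:

blend cost = f × high-amylose price + (1 − f) × ordinary price.

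Call one contract cheaper only if it wins under both lots, and check the finished blend with both. The evidence on lot effects is narrow, and two lots neither identify the accurate value nor bound future shifts, so retain flour for checking later ones.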